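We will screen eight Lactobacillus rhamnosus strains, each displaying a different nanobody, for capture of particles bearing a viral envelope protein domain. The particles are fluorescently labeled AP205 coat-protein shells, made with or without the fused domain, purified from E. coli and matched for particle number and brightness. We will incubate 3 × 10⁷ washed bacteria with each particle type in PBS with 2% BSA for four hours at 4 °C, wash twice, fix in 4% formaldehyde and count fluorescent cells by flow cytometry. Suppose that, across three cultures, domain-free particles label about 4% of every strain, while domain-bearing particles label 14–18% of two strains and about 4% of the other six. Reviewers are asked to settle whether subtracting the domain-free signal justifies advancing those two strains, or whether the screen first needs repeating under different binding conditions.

Subtracting a blank works when the blank shares everything with the test except the interaction of interest. Here the shells are matched for number and brightness, but fusing a domain to them changes their surface, and a Lactobacillus wall offers plenty of polysaccharide and teichoic acid to stick to. So the domain-free particles alone might underestimate background. However, I also have six strains that met the same domain-bearing particles and stayed at 4%. General stickiness, aggregates or E. coli contaminants in that preparation should have raised their signal too.

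Could the two strains simply be stickier, or form clumps that register as brighter events? Then I would expect them to collect more domain-free particles as well, and they do not. The signal needs both a particular strain and the domain, and it holds across three cultures. Fixation comes after washing and is common to all samples, so it is a poor explanation for that pattern.

I hesitate a little over only 14–18% of cells being labelled, since a clonal strain with a good binder might be expected to shift entirely. But that expectation comes from uniform, accessible display. On these bacteria, expression can vary and surface polysaccharide can shield a nanobody from a bulky particle, while a fluorescence gate misses lightly labelled cells. Any of these could limit the percentage without creating false capture. Likewise, a multivalent shell can make a weak nanobody look strong, so I would not rank affinities from this, but capture of multivalent particles is what the screen is for.

Would different conditions change the decision? Four hours in cold PBS with BSA is a reasonable binding assay and limits growth during incubation. Other conditions might rescue some of the six or show that capture is weaker at body temperature, but the first would not disqualify these two, and the second belongs to characterising them. Nothing in a uniform 4% background suggests that the assay needs repair.

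An excess of 10 to 14 percentage points, at 3.5 to 4.5 times background, makes me confident of domain-dependent capture. I would advance both strains without repeating the screen.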